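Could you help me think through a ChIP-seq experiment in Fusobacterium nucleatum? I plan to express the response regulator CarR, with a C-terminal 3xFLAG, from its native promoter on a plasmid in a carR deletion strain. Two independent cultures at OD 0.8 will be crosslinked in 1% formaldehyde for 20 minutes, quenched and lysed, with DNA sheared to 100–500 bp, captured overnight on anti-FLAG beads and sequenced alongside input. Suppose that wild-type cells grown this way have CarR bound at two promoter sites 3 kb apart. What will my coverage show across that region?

I start from what coverage measures: how often a fragment comes down on the beads and survives library preparation. Fragments of 100–500 bp carrying CarR extend only a few hundred bases either side of a site, so bridging 3 kb would take far poorer shearing than you specify.

Could the tag hide the sites? Response regulators commonly bind DNA through their C-terminal domain, so I take that seriously. But 3xFLAG is small and usually tolerated, and it would have to remove most binding to erase the peaks. Restored expression of a CarR target in your complemented strain would check this. Extra plasmid copies push the other way, perhaps raising occupancy or adding weak sites without moving the real ones.

What would I see if CarR weren't bound? I'd expect roughly the input profile, made uneven by amplification of this AT-rich genome, with occasional bumps where heavily transcribed DNA sticks to the beads. Input accounts for much of the first effect, while an untagged pulldown would expose the second. That matters for believing new sites, but such background is unlikely to swamp two occupied promoters.

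I therefore expect two separate peaks over input, with summits about 3 kb apart, each roughly a few hundred bases wide, and coverage returning to near background between them. Forward and reverse reads should pile up on opposite sides of each summit. The heights may differ, and I wouldn't read their ratio as a precise measure of native occupancy.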